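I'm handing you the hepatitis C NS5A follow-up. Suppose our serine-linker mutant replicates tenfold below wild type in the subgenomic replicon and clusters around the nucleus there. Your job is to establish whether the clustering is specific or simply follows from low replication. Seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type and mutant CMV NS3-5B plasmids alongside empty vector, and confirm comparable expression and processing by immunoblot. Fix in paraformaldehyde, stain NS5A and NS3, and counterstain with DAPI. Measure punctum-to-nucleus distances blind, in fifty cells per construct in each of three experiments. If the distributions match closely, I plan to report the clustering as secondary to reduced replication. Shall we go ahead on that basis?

The attraction of expressing NS3-5B from a plasmid is that we get polyprotein processing and membrane remodelling without replication, so the two constructs start on equal terms. We might worry about sending a cytoplasmic virus's sequence through the nucleus, where it could be spliced, but the immunoblot should expose any serious loss of correct products. Differences in cell spreading could distort distances, though the same cells on the same coating give us little reason to expect that bias.

Now we ask what each outcome means. If the mutant still clusters, we have good evidence for an effect independent of replication. A match is harder to read, because this approach works for defects that the proteins carry with them wherever they are made. NS5A also binds viral RNA, and its serine-rich linker helps govern phosphorylation and the switching between its roles. In the replicon, its puncta include working replication compartments. With the plasmid, we have continuously supplied protein and no replicating genome.

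So two explanations predict matching distributions. Low replication might cause the clustering, or the mutation might specifically misplace compartments that are handling viral RNA. Strong CMV expression could also swamp a modest trafficking defect, though reports differ on whether NS5A mislocalization seen during replication is lost with a plasmid. Equal bands cannot separate these possibilities, and we would never have observed low replication producing clustering by itself.

We should go ahead with one addition, imaging a replicon with wild-type NS5A whose replication is reduced roughly tenfold by an attenuating polymerase mutation, alongside the original pair at the same time point. If it clusters too and the plasmid distributions match, we can report the clustering as probably secondary. If it stays dispersed, a linker-specific effect requiring the replicon setting becomes more likely. I am fairly sure that a plasmid match alone would risk overstating the cause.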